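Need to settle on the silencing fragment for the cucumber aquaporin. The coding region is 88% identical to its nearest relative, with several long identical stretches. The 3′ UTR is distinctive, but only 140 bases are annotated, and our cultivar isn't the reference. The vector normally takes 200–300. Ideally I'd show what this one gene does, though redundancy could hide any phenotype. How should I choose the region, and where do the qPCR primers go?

I'd use the 3′ UTR, after confirming it in your cultivar. The 200–300 bases is a guideline, and 140 often works, though silencing may be weaker. A coding fragment containing those identical stretches will probably hit the relative too, since about 21 matching bases can be enough.

Check public cucumber RNA-seq coverage, then run 3′ RACE on the tissue you'll study and sequence several clones. The real UTR may be longer than annotated, giving you 200 bases anyway. If it isn't, extend into the end of the coding region only as far as it stays divergent, or use the 140 alone. Leave out the poly(A) tail, and screen the fragment with the SGN VIGS tool or a short-match search against cucumber transcripts, avoiding shared runs of about 19 bases or more.

Alongside it, build a 200–300 base conserved coding fragment to silence both genes deliberately. A phenotype with the UTR construct points to your gene, while one seen only with the shared construct suggests redundancy or a role for the relative. A third construct against the relative's UTR separates those possibilities, provided knockdown is comparable. If the UTR silences poorly, try the 5′ UTR, or move to CRISPR if a single-gene claim is essential.

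Keep the qPCR amplicon outside every silencing fragment, or you'll measure viral RNA. Aim for 80–150 bases in the upstream coding region, spanning an intron if possible, with each primer's 3′ end on bases that differ between the genes. Sequence the product to confirm specificity. Measure the relative too, since it could be co-silenced or rise to compensate, and normalise to two stable reference genes.

Compare against a vector carrying a similarly sized GFP fragment, with separate PDS plants to time sampling. Include a direct water transport measurement, such as protoplast swelling or hydraulic conductance, because aquaporin knockdowns can look normal when well watered.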